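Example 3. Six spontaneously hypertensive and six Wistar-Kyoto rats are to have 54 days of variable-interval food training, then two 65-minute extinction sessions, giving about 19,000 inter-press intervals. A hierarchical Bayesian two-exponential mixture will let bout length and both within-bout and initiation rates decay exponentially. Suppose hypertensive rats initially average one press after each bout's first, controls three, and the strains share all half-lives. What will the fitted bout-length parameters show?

The fit should show shorter initial bouts in hypertensive rats, about two presses in total against four, with no credible strain difference in bout-length half-life.

Could short bouts leave too little information about decay? With one extra press per bout, about half of the hypertensive rats' early intervals are still within bouts, compared with three quarters in controls. The dataset averages roughly 1,600 intervals per rat, so even as that fraction falls, each strain should supply thousands of within-bout intervals, and the hierarchical model pools information across animals. The hypertensive half-life may have a somewhat wider posterior, but that should not manufacture a difference. The strains will differ in where bout length starts.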